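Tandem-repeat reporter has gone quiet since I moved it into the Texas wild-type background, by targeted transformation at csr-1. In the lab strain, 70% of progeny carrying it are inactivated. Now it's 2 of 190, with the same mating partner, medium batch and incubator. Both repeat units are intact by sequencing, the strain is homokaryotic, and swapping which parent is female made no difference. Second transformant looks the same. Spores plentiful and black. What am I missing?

The usual Texas wild type, Mauriceville (FGSC 2225), is a natural rid mutant and does very little RIP. If that's your strain, it very likely explains the quiet reporter. RIP acts in each parental nucleus before fusion, and a proficient partner doesn't rescue the Texas genome. Your controls already cover the construct, a one-off transformant and maternal effects.

If you just need a working assay, stay with the lab strain, or cross the reporter back into it, select progeny with unmutated repeats and the lab rid allele, and cross again. If you need the Texas background:

1. Confirm the defect by crossing both reporter strains side by side and collecting early and late spores on matched days, since early spores show less RIP. Timing alone is unlikely to turn 70% into 1%.
2. Sequence the repeat from about 20 carriers per cross, including your two inactivated ones, which may reflect residual RIP. Almost no C-to-T or G-to-A changes means RIP rarely starts, while scattered changes in active reporters mean it is too light to inactivate them.
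3. Compare your Texas rid and dim-2 alleles with the lab versions. Add the lab copy of rid to the reporter strain itself and check that RIP returns, since rid may not be the whole cause.
4. If neither gene explains it, take 40 or more Texas × lab progeny with unmutated reporters, measure RIP in each, and sequence high and low pools. Two clear classes suggest one major locus, and a continuum suggests several.

When backcrossing or mapping, remember that csr-1, rid and mating type are all on linkage group I, so selecting the reporter favours Texas alleles there, including the mutant rid.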